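An injection of LIF, the signal for embryo implantation, can fail on day 4 of pregnancy yet work on day 5 in certain mutant mice. Their uteri become receptive late, so the normal schedule makes rescue seem impossible. In general, a timetable taken from quicker subjects can disguise a delay as an incapacity.

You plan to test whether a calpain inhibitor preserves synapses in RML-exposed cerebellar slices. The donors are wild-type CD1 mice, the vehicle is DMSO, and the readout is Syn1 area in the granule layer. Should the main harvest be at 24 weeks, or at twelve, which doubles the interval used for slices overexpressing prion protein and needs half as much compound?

The twelve-week option takes its clock from faster tissue, and so risks testing before a response is possible. Match the parts:

- Normal mice correspond to overexpressing slices.
- The late uterus corresponds to wild-type tissue.
- The premature injection corresponds to the day 84 harvest.
- "Rescue is impossible" corresponds to "the inhibitor does nothing".

The remedies differ, since here you move the measurement and keep dosing throughout.

Choose 24 weeks. Wild-type slices degenerate at roughly the pace of infected animals, with prion load flattening near day 77 and losses becoming detectable from about day 140. Put most replicates on days 140 and 168, and allow about 72 mL of dosed medium per insert, plus overage, if you make three 1 mL changes weekly. If untreated infected slices still match age-matched mocks, call the test inconclusive.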